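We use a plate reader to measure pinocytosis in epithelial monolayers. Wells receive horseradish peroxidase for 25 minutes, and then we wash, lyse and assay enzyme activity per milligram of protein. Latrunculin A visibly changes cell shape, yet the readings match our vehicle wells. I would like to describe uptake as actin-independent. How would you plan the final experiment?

Your 25-minute incubation leaves time for peroxidase to enter and leave again, and lysates report only what stayed. Some cells return over a third of internalized fluid within 5 minutes. Latrunculin A can slow both movements, hiding a large entry defect. Use individually timed 1-minute pulses, raising enzyme concentration or detection sensitivity if needed. Since your cells' timing is unknown, also load untreated wells for 2 hours, wash, and chase in tracer-free drug or vehicle, sampling retained activity frequently over 5 minutes. Interpret your matching readings only after both measurements.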